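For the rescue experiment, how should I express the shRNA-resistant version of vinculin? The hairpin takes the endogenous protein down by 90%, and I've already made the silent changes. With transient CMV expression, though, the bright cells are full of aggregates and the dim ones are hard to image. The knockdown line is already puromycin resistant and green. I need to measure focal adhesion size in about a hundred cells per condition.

Make a stable, low-expressing pool by lentivirus, with mScarlet-I or mCherry on the N terminus of your resistant vinculin. Use a modest promoter such as PGK or UbC, and blasticidin selection. The aggregates most likely reflect overexpression, which can itself alter adhesion size.

- Infect at an MOI of about 0.3 so most transduced cells carry one copy. Select for about a week, typically at 5–10 µg/ml, after a kill curve.
- Sort low and medium red populations, and keep whichever best matches parental vinculin on a western. The tagged protein runs about 27 kDa higher, so you can also check that knockdown holds.
- Compare control hairpin, knockdown with red protein alone, and rescue.
- Measure adhesions by paxillin staining in far red. This works equally in all three conditions and means the vinculin tag needn't be bright.

Plate on fibronectin-coated glass for a fixed time, and use identical imaging and thresholds throughout. Spread your hundred cells over at least three independent experiments, averaging per cell and doing statistics on the experiment means.

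If lentivirus isn't available, piggyBac with the same cassette works well. If you can't match endogenous levels by sorting, use a doxycycline-inducible promoter and titrate it, and if the tagged protein rescues poorly, try untagged vinculin.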